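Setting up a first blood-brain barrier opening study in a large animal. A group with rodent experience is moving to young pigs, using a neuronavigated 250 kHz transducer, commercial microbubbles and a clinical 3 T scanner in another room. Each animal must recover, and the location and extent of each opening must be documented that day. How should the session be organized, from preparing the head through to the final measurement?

I would keep each pig under one anesthetic throughout, and rehearse the transfer first.

1. Intubate, place an ear catheter, and maintain temperature and normal CO2. Clip and depilate the scalp.
2. Acquire planning MRI with fiducials, plus baseline T1, T2 and T2*.
3. Fix the head, register, and couple with degassed water and gel, avoiding the frontal sinuses.
4. Minimize supplemental oxygen, which shortens bubble life. Record baseline emissions, then give Definity at 10 µL/kg.
5. Apply 10 ms bursts at 1 Hz for two minutes, starting near 0.2 MPa in situ and backing off for broadband emissions.
6. Repeat T2 and T2* for injury, then acquire matched T1 scans before and ten minutes after 0.1 mmol/kg gadolinium. Try 3D turbo spin echo (T1-SPACE, TR 700 ms, TE about 6.4 ms), which darkens flowing blood so leakage stands out. Its advantage varies between labs, so check it against gradient echo in your first pigs.
7. Check the subtraction before waking the pig, then measure enhancing volume and targeting error.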